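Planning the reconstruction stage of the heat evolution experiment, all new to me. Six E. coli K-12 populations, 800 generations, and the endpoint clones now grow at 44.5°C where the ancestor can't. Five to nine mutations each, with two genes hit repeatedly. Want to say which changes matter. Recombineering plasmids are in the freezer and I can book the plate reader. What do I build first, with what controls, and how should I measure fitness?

Start with the two repeatedly hit genes, since independent hits are your best evidence of selection. Choose an endpoint clone with mutations in both, if there is one, and put each exact allele into the ancestor singly and together. Then revert each in the evolved clone. The first set tests sufficiency and the second necessity. Don't substitute deletions, as the evolved alleles may alter function rather than remove it.

For point mutations, use lambda Red with roughly 70 to 90 base oligos targeting the lagging strand, ideally with Cas9 counterselection. If that is troublesome, place a marker nearby and move the allele by P1, keeping a marker-only control. Build at 30°C and cure the plasmids at 37°C where possible, to avoid selecting new heat adaptations. Keep two or three independent, sequence-verified isolates per genotype, plus a sibling that went through the procedure unedited. Sequence the genomes of the key strains.

Use the plate reader as a first pass, in your evolution medium at 37, 43 and 44.5°C. Start at about OD 0.01, read every ten minutes with shaking, and run independent cultures on at least three days, always including the ancestor and evolved clone. Check that the reader holds 44.5°C, fill the edge wells with water and randomise positions, because half a degree matters here. Back this up with colony counts, since filamentation distorts OD.

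A useful allele may give no growth at 44.5°C without the clone's other mutations. While you build, step down by half degrees to find where the ancestor just grows, and include that temperature in your assays, since small gains should show there.

For fitness itself, compete each strain against a neutrally marked ancestor under your evolution conditions. Mix 1:1, plate at the start and after one transfer cycle, and use about six replicates, including marked against unmarked ancestor. Where the ancestor doesn't grow, report the difference between the strains' log fold changes per day, as the usual fitness ratio breaks down. Competing against the evolved clone also shows how much remains unexplained.

If the double mutant falls short, add that clone's other mutations, using frozen intermediate populations to find the order in which they arose.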